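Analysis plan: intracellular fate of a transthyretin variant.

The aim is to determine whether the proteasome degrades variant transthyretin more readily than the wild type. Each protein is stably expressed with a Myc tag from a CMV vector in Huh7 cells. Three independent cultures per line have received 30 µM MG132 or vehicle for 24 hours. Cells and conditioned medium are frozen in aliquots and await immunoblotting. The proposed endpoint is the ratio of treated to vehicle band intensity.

The protein ratio will be interpreted only alongside transgene mRNA. Prolonged, high-dose MG132 can deplete a transcript despite its constitutive promoter, lowering protein severalfold in cells and medium. Because support for this effect is limited and toxicity may contribute, its direction will be measured in each line.

RNA from every blotted condition will be treated with DNase and assayed with controls lacking reverse transcriptase. Reference genes must be stable at equal RNA input. Fold change will be 2^(−ΔΔCt), where ΔCt is transgene minus reference and ΔΔCt is treated minus vehicle. Protein will be quantified in lysate, medium and pellet.

Increased total protein with unchanged mRNA will count as provisional support for degradation. A fall in both will be reported as inconclusive, and the variants will not be ranked on it.

Follow-up cultures will receive 1–10 µM for 2–8 hours to identify the mildest exposure that accumulates polyubiquitin while preserving viability and transcript. The final conclusion will require slower loss in a short chase with both MG132 and epoxomicin.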